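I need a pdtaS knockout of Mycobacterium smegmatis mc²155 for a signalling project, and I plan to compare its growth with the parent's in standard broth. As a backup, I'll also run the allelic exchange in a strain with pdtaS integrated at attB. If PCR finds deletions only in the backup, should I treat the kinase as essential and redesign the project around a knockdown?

No. A pdtaS deletion made in that background survives removal of the integrated copy and grows almost normally in standard medium, even though direct deletion can fail. Expect to get your mutant from the backup.

Transform the confirmed deletion strain with an empty attB vector carrying a different resistance marker. In parallel, use the same amount of that vector containing pdtaS to show that swapping works. Select for the incoming marker alone and screen for loss of the resident one. Once PCR and Southern blot show no intact pdtaS, use that null for your growth comparison.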